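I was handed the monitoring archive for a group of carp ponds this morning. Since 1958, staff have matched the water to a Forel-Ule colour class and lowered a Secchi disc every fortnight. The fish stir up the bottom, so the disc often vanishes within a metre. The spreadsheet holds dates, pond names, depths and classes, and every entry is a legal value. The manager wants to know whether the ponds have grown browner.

Legal values won't tell me which tubes the staff owned. The scale combines Forel (1-11) with Ule (12-21), and anyone lacking Ule would have scored brown ponds as green. Acquiring it later would mimic browning.

Before fitting anything, I'll take the samples with Secchi depths of roughly 2 m or less and count each year's readings of 12 upwards. If a period has almost none, while similarly murky samples from other years have plenty, I'll drop that entire period, whether or not anyone recorded buying new tubes.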